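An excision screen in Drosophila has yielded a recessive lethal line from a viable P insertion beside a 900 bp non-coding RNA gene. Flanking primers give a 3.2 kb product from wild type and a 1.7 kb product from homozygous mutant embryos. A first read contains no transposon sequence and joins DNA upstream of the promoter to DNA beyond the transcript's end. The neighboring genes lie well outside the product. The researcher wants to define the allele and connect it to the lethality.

The right test follows from what repair left behind. Transposase breaks the chromosome, and repair may restore the site, retain part of the element or remove flanking DNA.

When the site is restored but the fly has a phenotype, a local read explains nothing. A few bases may have changed 1–2 kb away, so the whole gene and its flanks need comparing with the parental chromosome.

Here, however, the product is short by 3.2 − 1.7 = 1.5 kb, and the junction places the promoter and entire transcript inside the missing segment. No gene remains in which a small lesion could hide. The allele is a null, and ordinary breakpoint analysis is appropriate.

Sequence the junction on both strands from an independent PCR, align it to the parental sequence, and record the endpoints and any added bases. Cross the line to a spanning deficiency to check that lethality maps to the region. Then introduce a wild-type transgene. If it restores viability, assign the lethality to loss of this gene and report the allele as a 1.5 kb deletion.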